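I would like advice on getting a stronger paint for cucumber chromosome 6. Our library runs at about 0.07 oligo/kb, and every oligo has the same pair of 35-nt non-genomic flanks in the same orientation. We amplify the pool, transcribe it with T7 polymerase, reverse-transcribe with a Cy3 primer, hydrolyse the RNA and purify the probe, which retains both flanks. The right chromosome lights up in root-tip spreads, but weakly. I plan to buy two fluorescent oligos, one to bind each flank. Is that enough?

Yes, order the two secondary oligos you planned, each complementary to one flank of the finished probe.

Two fall short when the paint is a double-stranded PCR product. Both strands then bind the chromosome, one displaying the flanks and the other their reverse complements, so four secondaries are needed to fill the sites. Your reverse transcription and RNA hydrolysis leave a single strand with a single flank pair. Two secondaries cover everything, and their complements would have no probe flank to bind.

1. Write out the flanks as they appear on the final cDNA. This is the reverse complement of the RNA, so check the orientation before ordering.
2. Leave out the 2 nt of each flank that adjoin the genomic segment, making room for the dye.
3. Order the reverse complement of each remaining 33-nt stretch with Cy3 at both ends. Combine the two as a 10 µM working solution.
4. Prepare and purify the probe as you do now, keeping the labelled primer.
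5. Add about 1 µL of probe and 1 µL of secondary mix to your formamide, SSC and dextran sulfate mix, for a total of 18–20 µL.
6. Denature the mixture, put it on the denatured slide and hybridize overnight at 37°C. Follow with your normal washes. The secondaries need no separate incubation.
7. Image slides with and without secondaries at the same exposure. Judge coverage on the arm with the fewest oligos, and titrate the amounts if background rises.

Each probe molecule can now carry up to five dyes, one from the primer and two on each flank. That is a ceiling, so let your own slides tell you the real gain. Repetitive stretches for which the library has no oligos will stay dark, and those gaps are no reason to change the design.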